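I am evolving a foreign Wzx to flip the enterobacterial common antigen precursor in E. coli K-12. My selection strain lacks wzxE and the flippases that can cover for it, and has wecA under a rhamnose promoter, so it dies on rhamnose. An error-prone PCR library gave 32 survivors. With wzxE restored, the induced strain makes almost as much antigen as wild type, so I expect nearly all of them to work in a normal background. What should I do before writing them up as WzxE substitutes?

The experiment that matters most is testing every allele with wecA under native control. Be prepared for most to fail.

Your antigen comparison used WzxE, an efficient flippase, so the small gap does not measure the additional demand a weak variant will face. New activities may sit just above the survival threshold, and a limiting later step could conceal a larger difference in precursor supply. Those explanations are plausible but unproven. The following work will settle which alleles transfer.

1. Discard survivors that make no antigen, since shutting down the pathway also saves the cell. Retransform the other alleles into fresh selection cells. This proves rescue on rhamnose only.

2. Measure antigen per cell mass for each variant against both wild type and the induced selection strain carrying wzxE. Examine colony size and cell shape too. Low yield suggests marginal function even if growth looks convincing.

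3. Build a test strain with native wecA and an inducible wzxE at another site. Keep the overlapping flippases deleted.

4. With that copy induced, put each variant at the wzxE locus, preserving the native promoter and ribosome-binding site. Maintain induction throughout construction so that you do not select suppressors. Take every allele through, because a handful cannot speak for the others.

5. Plate serial dilutions with and without inducer. Include strains with wzxE and with the unmutated foreign gene at the same locus. Record colony size and calculate uninduced colony count divided by induced count, correcting for dilution. A ratio near one with healthy colonies supports replacement, whereas behavior like the foreign parent indicates failure.

6. Delete the inducible wzxE from strains that pass, because leaky expression could be sustaining them. Confirm growth and antigen production again.

In the paper, list rescue with induced wecA and rescue with native wecA separately. Until you have the second result, describe the hits as partially functional.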